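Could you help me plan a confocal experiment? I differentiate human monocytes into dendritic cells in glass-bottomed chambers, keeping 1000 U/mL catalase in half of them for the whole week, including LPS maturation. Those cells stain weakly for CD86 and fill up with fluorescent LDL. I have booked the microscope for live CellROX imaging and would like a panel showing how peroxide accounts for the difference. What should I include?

Be ready for the catalase chambers to look brighter, perhaps by half or more. Cells deprived of external peroxide for days appear to step up their own oxidant production, so images cannot tell you whether scavenging worked.

Before staining, assay each chamber's medium with Amplex UltraRed and peroxidase. Then image at fixed settings with minimal illumination. Take the median intensity per cell, subtract the matching unstained background, and divide treated by untreated within each donor.

Your most informative panel will cross catalase or no catalase with vehicle, DPI and MitoQ, the latter two to suppress intracellular oxidants. Begin at 10 µM DPI and 20 nM MitoQ, adjusting until fluorescence falls without cell death. Restored CD86 and reduced LDL loading would implicate excess oxidant inside. Imitation or strengthening of the catalase phenotype would suggest a shortage.

Support for the rise is limited, so confirm it across your donors. Label the panel "oxidant signal", because neither the dye nor these compounds establish the species or its source.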